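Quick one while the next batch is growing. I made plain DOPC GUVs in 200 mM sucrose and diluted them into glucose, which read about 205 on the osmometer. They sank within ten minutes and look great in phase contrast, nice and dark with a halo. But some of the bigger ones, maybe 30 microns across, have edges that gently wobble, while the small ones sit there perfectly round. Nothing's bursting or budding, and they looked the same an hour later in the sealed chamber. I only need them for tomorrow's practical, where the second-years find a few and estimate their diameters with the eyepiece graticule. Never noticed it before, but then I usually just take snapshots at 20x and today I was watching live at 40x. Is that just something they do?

Yes, that's normal. You're seeing thermal fluctuations: a DOPC bilayer is soft enough for Brownian motion to ripple it whenever it has a little spare area. Your slightly stronger glucose draws out a little water, which adds slack. Big vesicles have larger, slower undulations, so they're the ones you notice live at 40x.

They're fine for tomorrow. Keep the stock tightly capped at room temperature or in the fridge, dilute into the same glucose on the day, and allow ten to fifteen minutes for settling in sealed chambers.

Have the students focus on the equator, where the outline is widest and sharpest, and measure to the edge's average position. Do show them a wobbly one, since they'll be watching thermal motion bend something two molecules thick.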